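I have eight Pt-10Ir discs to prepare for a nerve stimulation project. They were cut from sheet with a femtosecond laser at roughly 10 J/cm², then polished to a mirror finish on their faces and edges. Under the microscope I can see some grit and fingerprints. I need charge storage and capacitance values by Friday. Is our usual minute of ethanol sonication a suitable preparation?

Yes, go ahead. Sonication becomes a concern when a laser has left fragile pillars on the electrode, because pieces of that texture can break away and take charge storage and capacitance with them. Your discs were polished after cutting, so they carry no such features.

Sonicate them in fresh ethanol for the usual minute, keeping them apart to avoid scratches. Rinse with deionized water, dry, and confirm that the grit and grease are gone. Then record voltammetry and impedance in saline as normal, and report the values as those of the clean, polished alloy.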